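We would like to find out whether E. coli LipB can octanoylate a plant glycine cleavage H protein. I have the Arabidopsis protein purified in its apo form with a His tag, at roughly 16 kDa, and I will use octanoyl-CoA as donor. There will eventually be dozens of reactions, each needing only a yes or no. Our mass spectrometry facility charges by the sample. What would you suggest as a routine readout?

The usual choice is to send everything for intact mass, on the argument that SDS-PAGE cannot resolve 126 Da. That argument may cost you a cheap assay. His-tagged E. coli GcvH gains the same small mass on octanoylation and runs visibly faster on a 12% SDS gel. This has not been established for your plant protein, so let one gel settle the matter.

As a starting recipe, incubate 5 µM LipB, 25 µM H protein and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, with 200 mM NaCl for two hours at 30 °C. Prepare a tube without LipB too. Save some of the reaction for mass analysis and quench the rest in SDS loading buffer.

On a 12% gel, load unmodified protein, the reaction product and a 1:1 mixture of the two side by side, plus the no-enzyme control. Ignore the LipB band, and be sure to look below the starting protein. If the mixture gives two H protein bands, adopt the gel and score the enzyme-dependent one as product. If it gives one, confirm by intact mass that product formed, then try HPLC or native PAGE.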